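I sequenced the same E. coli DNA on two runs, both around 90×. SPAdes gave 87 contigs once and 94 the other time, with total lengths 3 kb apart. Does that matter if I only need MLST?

No, that doesn't matter for MLST. A 3 kb difference is about 0.06% of an E. coli genome, and 87 versus 94 contigs is normal variation between runs. Each run samples slightly different reads, so SPAdes breaks repeats in different places and keeps a slightly different set of short contigs. The seven MLST loci are single-copy housekeeping genes, which assemble reliably at 90×.

You can go ahead with either assembly:

1. Run it through a typing tool such as mlst, using the Achtman seven-gene scheme unless your collaborators use Pasteur. The two schemes number their STs differently, so record which you used.
2. Check that all seven loci have full-length, exact allele matches. If they do and an ST is assigned, you can report it. Typing the second assembly takes seconds and should give the same result.
3. If a locus is partial or missing, it may sit at a contig end, so use the other assembly. If both show the same full-length but inexact match, update your database, then submit the reads to EnteroBase if the allele still looks new.

There's no need to resequence or merge the runs. If you want to keep just one assembly, choose the one with the higher N50.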